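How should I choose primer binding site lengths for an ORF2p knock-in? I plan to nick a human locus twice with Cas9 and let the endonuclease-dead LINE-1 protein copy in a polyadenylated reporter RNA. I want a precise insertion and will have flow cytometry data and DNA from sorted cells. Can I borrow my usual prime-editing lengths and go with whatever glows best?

Begin with 30 nt on each side, and judge precision by sequencing, because cells with faulty junctions still glow. At AAVS1 in HEK293T cells, sites of 13 and 17 nt leave about half the first-strand junction reads with indels despite sorting, while the other end looks nearly perfect. Extending both to 30 nt makes around 80% of first-strand reads clean at similar efficiency. Extending to 50 nt costs insertions. Accuracy depends on the locus, so sequence your two junctions separately in independent pools, and choose a design whose indel-free fractions meet your needs.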